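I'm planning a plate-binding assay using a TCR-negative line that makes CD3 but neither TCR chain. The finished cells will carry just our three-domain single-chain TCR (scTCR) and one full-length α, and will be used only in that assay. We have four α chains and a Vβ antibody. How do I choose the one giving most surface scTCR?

You'd be measuring pairing without rival partners, which overpredicts it whenever the eventual setting supplies them. That is why rescue by a lone α is poor grounds for rejecting an scTCR meant for T cells, where β captures α and supplied Cα competes for the scTCR.

Your finished cells, however, will contain neither competitor. Uncontested pairing is exactly what will happen in them, so the simple test matches the use.

Coexpress the scTCR with each α in that line, keeping amounts equal and including scTCR alone as background. Stain for its Vβ, compare replicates, and take the α with the highest signal.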